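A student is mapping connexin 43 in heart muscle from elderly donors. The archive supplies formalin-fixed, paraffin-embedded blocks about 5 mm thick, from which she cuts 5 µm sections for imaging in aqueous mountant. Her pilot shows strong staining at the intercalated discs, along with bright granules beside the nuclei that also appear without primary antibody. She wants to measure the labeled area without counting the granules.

**1. What are the granules, and does the usual remedy of copper sulfate after staining suit these samples?**

Their position, the donors' age, and their presence without primary antibody point to lipofuscin. Copper after staining becomes a problem when tissue millimeters thick is labeled whole and solvent-cleared. There it suppresses specific signal along with background, so it belongs before the antibodies. Although this student's material arrives as blocks, what she stains is a 5 µm section that is never solvent-cleared. She can quench after staining as usual, expecting only a modest loss of signal.

**2. What should she do at the bench?**

She should deparaffinize and rehydrate the slides, then repeat whatever antigen retrieval worked in her pilot. Next she blocks, incubates with primary antibody, washes, applies the fluorescent secondary, and washes again. After a brief water rinse, she covers the sections with 10 mM copper sulfate in 50 mM ammonium acetate, pH 5, at room temperature in the dark. Ten minutes is a reasonable starting point, to be lengthened if the granules remain bright. Finally, she rinses in water, washes in PBS, and coverslips in her aqueous mountant. All slides being compared should receive the same treatment time.

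**3. How will she know that the treatment has helped?**

Experience with copper varies between labs, so she should check it on adjacent sections with and without treatment, including a no-primary control for each condition. Keeping the microscope settings fixed, she measures granule brightness and background-subtracted disc signal separately, because a darker image does not by itself mean better contrast. If the granules fall below her detection threshold while the discs remain clearly above it, she can process the remaining slides and measure the labeled area.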